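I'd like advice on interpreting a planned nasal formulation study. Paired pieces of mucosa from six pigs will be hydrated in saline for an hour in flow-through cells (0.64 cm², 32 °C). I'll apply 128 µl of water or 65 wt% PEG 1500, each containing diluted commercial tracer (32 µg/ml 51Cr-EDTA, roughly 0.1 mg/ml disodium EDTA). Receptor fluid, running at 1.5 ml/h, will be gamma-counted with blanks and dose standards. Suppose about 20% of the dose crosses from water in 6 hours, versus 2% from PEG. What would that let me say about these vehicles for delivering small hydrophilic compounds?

After an hour in saline, the epithelium meets about 0.3 mM disodium EDTA in either vehicle. Chelation can loosen tight junctions, but enhancement usually takes several millimolar or more. The dose here is only about 35 nmol, which tissue calcium and magnesium should substantially neutralise. It is also present on both pieces, so it is an unlikely source of a tenfold gap.

The vehicles act much more strongly. Under water, surface cells swell within minutes and may become leakier over the following hours. Under PEG, they lose water and the tissue shrinks, while the tracer diffuses through a more viscous donor. Water drawn upward gradually dilutes the PEG, which would tend to narrow the gap. These responses could be large, but they are effects of the vehicles being compared, so they limit the mechanistic interpretation without invalidating the comparison.

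The result would support saying that 65% PEG 1500 delivers about tenfold less of this small hydrophilic tracer across excised pig nasal mucosa in six hours than water does. Similar passively transported solutes would probably follow the same direction, though the factor may differ. Dehydration is a plausible contributor, but assigning it a share would require an isotonic reference and allowance for tracer activity and diffusion in each vehicle.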